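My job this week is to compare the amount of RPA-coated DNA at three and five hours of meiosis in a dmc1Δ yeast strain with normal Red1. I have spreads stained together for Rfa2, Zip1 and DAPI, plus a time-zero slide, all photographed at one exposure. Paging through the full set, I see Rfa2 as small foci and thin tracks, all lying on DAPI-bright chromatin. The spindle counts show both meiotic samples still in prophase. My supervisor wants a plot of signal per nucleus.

Can I simply add up the Rfa2? That goes wrong when spreads contain large RPA clumps in DAPI-poor regions, as often happens at low Red1. Such clumps also form in rad50S cells without any resection, so they inflate the total. Here I have looked through every image, and the signal is all in foci and tracks on chromatin at both times. There is nothing for a clump mask to remove, and ordinary whole-nucleus intensity will do.

1. I'll code the filenames so that I don't know the time point while drawing outlines.
2. I'll check for saturated pixels, since clipping would flatten any increase in the brighter sample.
3. I'll take intact, non-overlapping, Zip1-positive nuclei from the meiotic slides, aiming for about 100 at each time. I'll choose them with the Rfa2 channel switched off. The time-zero nuclei will be chosen by DAPI alone.
4. I'll outline each nucleus on DAPI and record its area and summed Rfa2 intensity.
5. I'll measure background per pixel on a nearby empty patch. Nuclear signal is then summed intensity minus nuclear area times that background.
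6. I'll process the time-zero slide identically to show the starting level.
7. I'll plot every nucleus and mark the median at each time. Any statistical comparison should use independent cultures as replicates, so I need to find out how many went into this set.

The axis label will be background-subtracted Rfa2 intensity per nucleus, which I can read as a relative measure of RPA-coated DNA. An increase could come from additional breaks, longer tracts or both. If we later want to distinguish those, we will need a hotspot Southern and a measure of break levels. The present question concerns only the overall amount, so I'll start outlining this afternoon.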